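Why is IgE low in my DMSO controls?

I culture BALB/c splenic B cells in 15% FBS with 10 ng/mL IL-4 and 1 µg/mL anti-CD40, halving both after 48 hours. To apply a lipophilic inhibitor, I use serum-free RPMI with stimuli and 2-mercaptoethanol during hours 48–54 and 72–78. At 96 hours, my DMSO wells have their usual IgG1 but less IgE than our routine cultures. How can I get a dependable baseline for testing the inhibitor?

The likely cause is that your treatment medium lacks the glucocorticoids in FBS. These promote IgE switching directly, apparently by strengthening CD40 signaling through NF-κB. Two six-hour absences lower IgE while largely sparing IgG1, so your normal IgG1 does not clear the medium.

1. Put corticosterone or dexamethasone into both serum-free periods, beginning at 100 ng/mL (about 290 or 255 nM, respectively). This is the essential change. Keep your stimuli as they are, then wash and return the cells to serum. B-27 also works because it contains corticosterone, but its albumin may bind your inhibitor. Do not count on defined lipids, progesterone or triiodothyronine.

2. Divide cells from each mouse among continuous serum, serum-free periods alone, and serum-free periods with several steroid doses. Match all washes and solvents.

3. At 96 hours, treat with 0.1% trypsin for one minute to remove receptor-bound IgE. Quench with cold serum, fix, and stain intracellularly, measuring both IgE and IgG1.

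4. Use the IgE-positive percentages to calculate (supplemented − unsupplemented) / (continuous serum − unsupplemented). Take the dose that comes nearest to one. More is not better, since IgE can overshoot. Dexamethasone can also nudge IgG1 upward and favor plasmablast-like gene expression.

5. Check the diagnosis by pulsing cells in complete medium with a nontoxic dose of the receptor antagonist mifepristone. IgE should drop while IgG1 holds. Dexamethasone, conversely, should selectively increase epsilon germline transcripts.

6. Run inhibitor and DMSO wells with the same chosen steroid dose. Add a steroid-free pair if you care about mechanism, because your inhibitor could be blocking the steroid's contribution.

Do run the titration. The starting dose is not optimized, and support for it comes from mouse cultures in 15% serum. A new FBS lot could plausibly shift the baseline too. That is untested, so compare lots side by side when you change.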